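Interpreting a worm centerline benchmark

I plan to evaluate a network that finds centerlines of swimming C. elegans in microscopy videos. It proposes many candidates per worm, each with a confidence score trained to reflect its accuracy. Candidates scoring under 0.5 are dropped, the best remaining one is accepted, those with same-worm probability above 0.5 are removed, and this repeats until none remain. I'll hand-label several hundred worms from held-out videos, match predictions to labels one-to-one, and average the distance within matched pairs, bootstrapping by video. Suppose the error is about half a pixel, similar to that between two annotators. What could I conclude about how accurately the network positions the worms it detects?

Let's follow one worm from the image to the average. It generates several candidates, and if all score below 0.5, it disappears. If it overlaps a neighbour, its candidates might also be suppressed as duplicates. Since confidence tracks accuracy, we preferentially keep well-positioned worms. That could greatly flatter a claim about all worms, but we are asking about detected ones, and the same filtering operates in real use. The best candidate is also chosen without seeing our labels.

Next we match the survivor to a label. Duplicates and spurious predictions can go unmatched, but those are detection errors. A tight distance cutoff could hide badly placed detections, although none is proposed here, so poor matches still count.

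Finally we measure against a human tracing, which has its own error. With annotators differing by about half a pixel, we cannot resolve much finer performance.

We can conclude that, in videos like these, the network positions the detected worms we can label to about half a pixel from a human tracing, comparable to agreement between annotators. How many worms it misses or invents is a separate question, answered by recall and precision.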